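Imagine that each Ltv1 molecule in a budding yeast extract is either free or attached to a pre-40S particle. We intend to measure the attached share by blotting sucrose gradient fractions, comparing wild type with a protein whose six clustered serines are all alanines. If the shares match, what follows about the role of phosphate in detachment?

Add several partial mutants, including S336A/S339A/S342A, before inferring anything. The reason follows from what a substitution does. Each alanine removes a phosphosite and also changes the protein itself, so measured retention reflects both effects. Equal retention therefore cannot distinguish no effect from opposing effects.

In Ltv1, the triple mutant is retained, yet the six-alanine protein leaves normally, possibly because the extra changes loosen binding. A match with wild type thus cannot show that phosphate is unnecessary. Fractionate partial, full, wild-type and deletion strains together, and judge release across that series.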